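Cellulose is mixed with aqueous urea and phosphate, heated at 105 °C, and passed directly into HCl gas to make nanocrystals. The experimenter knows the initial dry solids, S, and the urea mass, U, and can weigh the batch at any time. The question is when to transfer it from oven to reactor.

Evaporation brings the mass toward S, leaving a dry, white solid still rich in urea. Transferred then, it blackens immediately and permanently in room-temperature HCl, apparently because of urea or its products.

Further heating decomposes urea, giving a linear loss, and then labile products, giving a tail. Together these remove approximately U, so mass/S approaches 1 − U/S, plus a little retained ammonia.

Therefore, heat with ventilation and transfer only when the tail flattens near that value, after roughly two to three days. The tolerable residue is unknown, so confirm on a small portion.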